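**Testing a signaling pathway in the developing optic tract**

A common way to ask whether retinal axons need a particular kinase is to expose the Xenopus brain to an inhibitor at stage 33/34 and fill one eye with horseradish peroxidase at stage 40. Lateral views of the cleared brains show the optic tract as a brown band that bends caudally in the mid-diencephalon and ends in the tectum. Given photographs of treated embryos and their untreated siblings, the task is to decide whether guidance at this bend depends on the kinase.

Measure how much of the tract gets through the bend. When guidance fails, many axons often stop there while the rest turn correctly and reach the tectum. Angle, length and target arrival describe those successful axons, so all three can look normal.

On blinded images, measure the width at the bend, perpendicular to the tract (W1), and the greatest width beyond it (W2). Calculate W2/W1 for every well-filled brain, even if its tectum is innervated. Controls lie near 1. A ratio below that of siblings, with axons ending at the bend, indicates partial stalling.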